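To find properly cleaved HIV envelope proteins, vaccine researchers stain cells with antibodies against the protein's receptor-binding site. A neighbouring sugar chain can shield that spot, so an abundant, well-cleaved candidate barely stains and gets rejected. Antibodies aimed elsewhere reveal it. Brightness, in any such assay, reflects accessibility as well as quantity.

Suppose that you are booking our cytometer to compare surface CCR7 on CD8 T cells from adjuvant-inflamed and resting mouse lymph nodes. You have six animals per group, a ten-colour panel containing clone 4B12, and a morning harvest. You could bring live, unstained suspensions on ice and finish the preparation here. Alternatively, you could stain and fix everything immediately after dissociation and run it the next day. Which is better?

Your estimate rests on a single antibody site, in tissues that offer different amounts of a binding partner. A partner that obscures the site lowers the reading most where it is plentiful. Chemokine could do to your inflamed samples what the sugar does to the envelope protein, leaving you with a false case of downregulation. Unlike the sugar, however, chemokine isn't covalently attached, and can be taken off before staining.

Please bring live cells. Bound chemokine, chiefly CCL19, can mask CCR7 from 4B12 without any receptor leaving the surface. Findings vary between labs, so we ask you to check your own samples. Prepare two aliquots per animal, each with a fluorescence-minus-one control. Mock-wash one, and expose the other to ice-cold 0.2 M acetic acid with 0.5 M NaCl, trying 15–60 seconds in a pilot. Neutralize straight away in excess cold buffered medium, wash twice, stain identically and report both signals.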